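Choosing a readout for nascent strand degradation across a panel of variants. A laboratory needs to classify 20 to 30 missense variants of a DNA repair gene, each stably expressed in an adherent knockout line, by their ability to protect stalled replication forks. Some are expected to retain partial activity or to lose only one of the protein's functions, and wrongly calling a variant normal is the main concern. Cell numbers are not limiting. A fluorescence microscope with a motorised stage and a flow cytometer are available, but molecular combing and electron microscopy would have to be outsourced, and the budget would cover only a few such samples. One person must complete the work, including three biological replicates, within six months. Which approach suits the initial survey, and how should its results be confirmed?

Use DNA fibre spreads, which measure tract loss directly enough to resolve partial activity. Label with CldU and IdU for 30 minutes each, then give 4 mM HU for five hours. Run six to eight variants per batch alongside wild-type and empty-vector controls, automate imaging and score 150 to 200 fibres blind. Three replicates should take about four months.

Check expression, and provisionally call a variant normal only if its confidence interval lies within a preset margin of wild type. Flow cytometry of label retention is faster, but could miss partial defects.

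Confirm defects by mirin rescue or nuclease depletion, and retest normal and borderline variants in independently derived lines with longer HU exposure. Tracts may look intact if only one nascent strand is degraded, so in these retests also digest permeabilised cells with S1 nuclease to remove the surviving strand. Compare with digested wild-type, no-HU and mirin controls, since S1 also cuts gaps. Add RAD51 foci or drug survival as appropriate, since protection doesn't establish other functions. Reserve outsourced combing for important ambiguous cases.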